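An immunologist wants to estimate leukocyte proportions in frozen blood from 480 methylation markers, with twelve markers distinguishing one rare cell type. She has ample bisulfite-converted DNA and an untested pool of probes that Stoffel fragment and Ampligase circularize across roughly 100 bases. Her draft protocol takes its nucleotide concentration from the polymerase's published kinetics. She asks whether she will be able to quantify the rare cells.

**What should she change first?**

She should start with 5–50 nM dNTPs for 16 hours at 50 °C. Reasoning from Km overlooks competing empty and chimeric circles, and more dNTP can yield fewer inserts.

**How should she check this?**

Because findings across labs are mixed, she should sequence full-panel pilots at 5, 50 and 500 nM, crossed with 50 and 53 °C, choosing by insert fraction and then target coverage.

**Can she quantify the rare cells?**

That depends on which markers survive, since about half may be unusable. If she needs all twelve, multiplex amplicons may serve better.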